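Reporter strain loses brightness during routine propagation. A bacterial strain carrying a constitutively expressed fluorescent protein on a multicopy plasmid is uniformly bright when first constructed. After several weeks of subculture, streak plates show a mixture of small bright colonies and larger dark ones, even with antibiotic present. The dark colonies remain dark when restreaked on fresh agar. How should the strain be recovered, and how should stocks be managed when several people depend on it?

Go back to the earliest frozen stock, or, if there is none, restreak several small bright colonies twice on fresh selective agar. Expression is costly, so dark cells outgrow bright ones. They most likely carry a mutated reporter cassette while retaining resistance, although plasmid loss is possible if the antibiotic has degraded, especially ampicillin. Growth on freshly prepared selection and a plasmid digest or PCR will help distinguish these.

Confirm that your recovered clone gives uniformly bright colonies and the expected assay response, and ideally sequence the plasmid. If none stays bright, transform verified plasmid into a fresh host.

For shared use:

- Freeze a minimally passaged culture in 15 to 20% glycerol at −80 °C, making about five master vials and 50 single-use working vials.
- Put one person in charge of the masters, with a backup in another freezer and some purified plasmid.
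- Start each experiment from a working vial under selection, discard plates after a week, and never refreeze stocks from someone's running culture.
- Plate a sample of each new batch and record the dark fraction and fluorescence per OD.

If dark cells still take over within an experiment, move to a weaker or inducible promoter, or a chromosomal copy. Tell everyone to pick colonies by fluorescence, because choosing the biggest selects the mutants.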